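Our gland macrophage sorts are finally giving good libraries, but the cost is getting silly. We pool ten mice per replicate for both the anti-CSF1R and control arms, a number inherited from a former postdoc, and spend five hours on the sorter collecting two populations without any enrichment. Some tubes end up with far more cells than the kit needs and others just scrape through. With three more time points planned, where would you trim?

I'd trim the control pools first, since untreated glands should yield far more macrophages than depleted ones. Keep the number of biological replicates, which is what gives you statistical power.

- Size each arm from your sort records. Divide the cells the kit needs by the yield per mouse of the scarcer population in that arm, using a poorer run, and add about 30%. If you need 5,000 cells and get 2,000 per mouse, four mice will do. Treated pools that scrape through should stay at ten for now.
- Check which population is limiting after treatment. In the adult submandibular gland, brief blockade strongly depletes CD11c+ cells, while the rarer CD206+ cells may be spared or lost. This varies between labs, so count both in a few mice at each new time point before shrinking treated pools.
- Enrich with CD45 or CD11b magnetic beads, because most sorter time goes on epithelial cells and debris. CD45 is safer if either population is CD11b low. Test recovery on one split sample, then process both arms identically.
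- Stop collecting each population at a fixed target plus a backup aliquot, and sort straight into lysis buffer if the kit allows.
- Consider a lower input kit if treated samples remain limiting, but only if you can use it across the whole comparison.

Keep controls at each time point unless the harvests can share a day and age, which staggered dosing may allow. Retain at least three mice per pool if you can, since smaller pools are noisier. If the new libraries must be compared with existing ones, run a bridging sample so you can spot any effect of enrichment.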